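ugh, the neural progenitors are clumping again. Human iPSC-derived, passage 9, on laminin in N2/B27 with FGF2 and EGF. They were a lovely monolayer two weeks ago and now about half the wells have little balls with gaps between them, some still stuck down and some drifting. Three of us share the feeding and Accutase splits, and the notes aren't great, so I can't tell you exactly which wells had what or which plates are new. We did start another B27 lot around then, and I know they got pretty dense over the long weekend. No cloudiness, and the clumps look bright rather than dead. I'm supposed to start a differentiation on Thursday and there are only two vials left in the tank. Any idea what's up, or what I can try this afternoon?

Most likely they overgrew during the long weekend and are now sticking to each other better than to tired laminin. Bright balls are usually healthy progenitors, so I'd replate them this afternoon and leave both vials in the tank.

Coat fresh plates with laminin at 10 to 20 µg/mL for two hours at 37°C, ideally over poly-L-ornithine if you have some ready. Use a new aliquot, thawed cold, and don't let the surface dry. Geltrex or Matrigel for an hour is a good fallback. Collect the floating and attached clumps, give them five to ten minutes in Accutase, pipette gently, dilute and spin at 300 g for four minutes. Seed at about 100,000 live cells per cm² with fresh FGF2 and EGF at your usual concentrations, plus 10 µM Y-27632 overnight. Keep the wells that are still flat separate, as they're your best cells for Thursday.

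The other suspects are uneven splitting, with clumps carried over or too long in Accutase, and the B27 lot. A bad lot should affect every well that got it, but your notes can't settle that. Put the same suspension into four spare wells, comparing existing and fresh coating, each with old and new B27, borrowing another lot if necessary. Check that the new bottle is the same formulation too, particularly for vitamin A. Within 48 hours, clumping that follows the coating or the lot gives you your answer. If all four stay flat, blame density or handling. If all four clump, test for mycoplasma and thaw one vial, expanding and rebanking it before use.

Go ahead on Thursday only if you have an even monolayer that stays flat without Y-27632, ideally with a spare well staining well for SOX2 and nestin. Otherwise, wait a passage. Freeze a few vials from the good wells, split before long weekends, and have everyone write the date, B27 lot and their initials on the lid.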